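Where does the error go when an assumption is wrong? Often into the answer. Virologists count the genomes founding a plant cell's infection by how often two fluorescent colours coincide. Presume equal shares for colours that are really unequal, and the shortage of mixed cells makes the count too low.

Likewise, dengue prevalence can be estimated by presuming that cases and non-cases each have the same blood profiles at every clinic. The figure can come out high, probably because unrelated local differences are converted into extra disease.

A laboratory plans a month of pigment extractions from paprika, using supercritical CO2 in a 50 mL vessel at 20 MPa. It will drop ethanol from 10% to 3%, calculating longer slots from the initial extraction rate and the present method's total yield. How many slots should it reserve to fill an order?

The calendar rests on an inherited total, as untested as those shares and profiles. Should the leaner fluid level off lower, the calculation will mistake inaccessible pigment for delayed pigment, and book too few runs, each needlessly long. For paprika this is only a suspicion, since reports include both early flattening and near recovery with time.

The first slots should go to checking. Collect timed fractions at both ethanol levels for at least double the present duration, and estimate two separate plateaus. Set slot length by where the 3% curve flattens, following it further if necessary. Then divide the order by the yield per load measured at that time to get the number of slots.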